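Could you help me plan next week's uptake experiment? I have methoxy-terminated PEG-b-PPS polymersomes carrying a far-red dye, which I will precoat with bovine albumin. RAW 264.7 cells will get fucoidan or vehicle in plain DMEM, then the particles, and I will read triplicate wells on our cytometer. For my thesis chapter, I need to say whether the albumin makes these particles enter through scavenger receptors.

A quick reading could turn weak inhibition into a claim that scavenger receptors play no part. In your system, high-dose fucoidan increases uptake of bare polymersomes, for reasons nobody has established. With albumin on a methoxy surface, expect that increase to disappear, leaving only a downward trend.

Reserve some uncoated particles, and run both versions with fucoidan and with vehicle. Wash the cells, keep them serum-free, and give 2.5 mg/mL fucoidan for 30 minutes, followed by particles for 2 hours, all at 37 °C. Subtract cell-only fluorescence from the medians, and check viability and surface SR-A1. Avoid simply cutting the dose, because inhibition is lost at 0.25 mg/mL. If you titrate, include uncoated particles throughout.

Against a rise in uncoated uptake, a clear fall in coated uptake supports an albumin-dependent, fucoidan-sensitive route. If you get a flat response or just a trend, show both responses in the chapter, call receptor involvement unresolved, and try SR-A1 knockdown or a blocking antibody next.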